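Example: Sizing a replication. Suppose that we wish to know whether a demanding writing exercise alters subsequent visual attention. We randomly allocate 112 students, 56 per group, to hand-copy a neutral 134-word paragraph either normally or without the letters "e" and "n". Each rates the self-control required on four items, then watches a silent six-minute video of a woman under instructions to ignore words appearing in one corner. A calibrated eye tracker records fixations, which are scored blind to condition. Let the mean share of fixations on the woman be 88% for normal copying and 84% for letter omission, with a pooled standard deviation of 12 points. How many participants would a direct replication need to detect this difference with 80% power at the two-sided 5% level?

The replication would need about 143 participants per group, or 286 in total.

The difference to be detected is 88 − 84 = 4 percentage points. Dividing by the pooled standard deviation gives a standardised effect of d = 4/12, or one third. For two equal, independent groups, the normal approximation gives the number per group as

n = 2 × (1.96 + 0.84)² / d²,

where 1.96 corresponds to the two-sided 5% level and 0.84 to 80% power. Substituting, n = 2 × 7.84 × 9, or just over 141. Allowing for the use of the t distribution and rounding up brings this to 143.

We might wonder whether omitting letters also irritates people, so that mood, rather than depleted self-control, produces the change in gaze. That would bear on the explanation of the effect, but our question is whether the exercise alters attention. Any mood change caused by the exercise is part of that effect, and a direct replication uses the same exercise. Neither the expected difference nor its standard deviation changes, so the calculation stands.

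It may seem surprising that the replication must be about two and a half times the size of the original. With 56 per group, however, the standard error of the difference is 12 × √(2/56), or about 2.27 points, giving t ≈ 1.76 and p ≈ 0.08. A study of that size has only roughly 42% power to detect a true four-point difference. With 143 per group, the standard error falls to about 1.42, placing a four-point difference the required 2.8 standard errors from zero.

These numbers refer to usable recordings. If we expect to lose roughly 10% of participants to tracking failures, we should recruit about 318 to retain 286.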